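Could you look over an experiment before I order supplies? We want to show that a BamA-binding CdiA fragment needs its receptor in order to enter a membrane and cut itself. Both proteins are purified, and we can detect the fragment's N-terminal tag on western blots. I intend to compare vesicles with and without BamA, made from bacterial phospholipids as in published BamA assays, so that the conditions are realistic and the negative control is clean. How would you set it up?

Make the vesicles from DMPC, the saturated C14 phosphatidylcholine. Your present plan risks a clean control beside an equally blank sample. Those BamA assays rely on its catalysis of barrel folding, whereas CdiA appears to use it just as a docking site. Do not expect cleavage in E. coli polar extract, unsaturated PC, short-chain PE or PG, or saturated PC of C16 and longer. Saturated C10 and C12 PC work, though less well.

Reconstitute by detergent dilution at about 600 lipids per BamA, pellet, resuspend and sonicate briefly. Treat a protein-free batch identically. Add CdiA fresh from urea to 1 µM, with about 2.5 µM BamA, and sample for four hours at 25 °C. Divide the cleaved band by the sum of both bands.

You will keep your contrast, because background in DMPC is only around 10%, while the receptor should bring cleavage to roughly 70% or above. Confirm it with a receptor-binding mutant. This advice rests on one fragment, so compare a few lipids, with and without BamA, if yours behaves differently.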